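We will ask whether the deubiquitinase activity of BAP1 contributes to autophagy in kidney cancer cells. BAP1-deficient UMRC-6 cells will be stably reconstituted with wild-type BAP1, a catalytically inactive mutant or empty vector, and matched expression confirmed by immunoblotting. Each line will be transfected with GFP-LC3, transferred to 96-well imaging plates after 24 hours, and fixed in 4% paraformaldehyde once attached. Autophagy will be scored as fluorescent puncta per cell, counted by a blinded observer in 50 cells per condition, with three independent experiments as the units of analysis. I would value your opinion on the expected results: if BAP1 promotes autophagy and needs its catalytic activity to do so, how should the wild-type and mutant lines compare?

Let's write puncta per cell as formation rate times lifetime. As a rough illustration, if we make 15 autophagosomes an hour and each stays green for 20 minutes, we count five. Triple the formation rate and we count fifteen.

We would also get fifteen if clearance slowed to an hour. Could restoring BAP1 do that? It would have to cause a substantial, activity-dependent defect in fusion or acidification, and nothing here suggests one. Faster clearance could instead hide increased formation, but it would have to speed up by a similar factor to cancel it. Under our hypothesis, more formation giving more puncta is the likeliest outcome.

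Next, we fix soon after replating, and detachment can itself induce autophagy. Attachment takes roughly two to six hours, though, against tens of minutes for autophagosome turnover, so most puncta formed during trypsinization will have gone. Lingering stress is shared by all three lines and is unlikely to reverse their order, provided we fix them together once they have spread.

Finally, does anything saturate? Very bright cells can contain GFP-LC3 aggregates, and counting becomes unreliable at perhaps fifty or more puncta. Moderately expressing cells in full medium should sit well below that, so we score the same intensity range in each line.

We therefore expect wild-type BAP1 to give more puncta per cell, with the inactive mutant close to empty vector. Something like ten to fifteen versus five would be plausible, although the hypothesis doesn't fix the size. With expression matched, that pattern supports a requirement for catalytic activity, while an intermediate mutant would suggest an additional noncatalytic role. To state the result as increased flux, we add parallel wells with about 100 nM bafilomycin A1 for two hours, where wild-type cells should show the largest gain in puncta.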